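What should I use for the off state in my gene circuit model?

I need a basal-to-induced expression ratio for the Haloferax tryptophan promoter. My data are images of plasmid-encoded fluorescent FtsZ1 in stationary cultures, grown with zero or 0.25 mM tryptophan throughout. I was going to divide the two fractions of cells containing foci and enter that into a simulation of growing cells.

When growth stops, leaked fusion accumulates into several faint spots, while continuous induction typically builds one focus roughly tenfold brighter. Both count as positive, so your ratio could misleadingly approach one.

Regrow a tryptophan-free preculture for 12 to 18 hours to clear those spots, inducing a parallel culture at dilution. At matched, unsaturated settings, take mean cell intensity minus background, subtract the plasmid-free value, and divide uninduced by induced. Persistent bright foci probably indicate aggregation, so reduce induction before calibrating. Use your measured ratio, since the tenfold estimate has limited support.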